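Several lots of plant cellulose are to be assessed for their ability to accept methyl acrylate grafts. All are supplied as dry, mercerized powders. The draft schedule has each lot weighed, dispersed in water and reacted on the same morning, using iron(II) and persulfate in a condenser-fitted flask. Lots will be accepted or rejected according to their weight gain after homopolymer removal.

The powders would enter the reaction with almost no time to reswell. That alone can nearly abolish grafting, probably by leaving sites buried, so usable lots could be rejected.

Each 0.5 g sample will instead stir in 100 mL of water for 24 hours at ambient temperature and be reacted there, with equimolar initiator components and no purge. We will report 100 × dry mass gained / starting dry mass. Since fibers may differ, replicate unsoaked controls and longer soaks will be assessed before any failure is attributed to the lot, oxygen or scavenging by iron.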